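An ecologist who hears a pika call naturally assumes that the plot is occupied. Occasionally, though, the caller is outside the boundary, just as droppings that look fresh are occasionally old. Accept every record over many surveys, and you populate empty ground.

A microscopist comparing daily images of a young mouse's cortex makes a similar assumption: a fluorescent spot in a new place is a new synaptic site. But existing spots wander, and each relocation adds a false gain and loss. Both observers give ordinary cases many opportunities to pass as events.

Now consider a conservation decision.

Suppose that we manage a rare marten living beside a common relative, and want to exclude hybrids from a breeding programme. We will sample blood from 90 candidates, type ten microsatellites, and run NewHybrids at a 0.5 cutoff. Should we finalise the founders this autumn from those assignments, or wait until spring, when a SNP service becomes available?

Once again, every apparent exception is to be believed, so routine errors will swell the count. Pure martens are our empty plots and existing spots, and allele lengths shared between species make them look like something else. We could discard valuable founders and announce a threat that doesn't exist. The microscopist can resolve matters by imaging more often, but retyping these loci would return the same alleles. We need different evidence.

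So wait for spring. On about ten microsatellites, NewHybrids can label roughly a tenth of pure animals hybrids, perhaps nine of ours. Over winter, simulate pure martens from reference populations and see whether our calls exceed the false ones. Try Structure at K = 2, and rerun subsets. Then type candidates and references at thousands of SNPs, and exclude animals only for confirmed mixed ancestry.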